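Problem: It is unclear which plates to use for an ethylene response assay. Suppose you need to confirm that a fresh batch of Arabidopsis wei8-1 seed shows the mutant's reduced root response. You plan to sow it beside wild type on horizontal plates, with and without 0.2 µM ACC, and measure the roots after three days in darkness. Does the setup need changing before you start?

Root length differences in this assay arise because seedlings convert ACC to ethylene, which inhibits root elongation partly by stimulating auxin production. The wei8-1 mutant makes less auxin, so its roots stay longer than wild-type roots on ACC.

Flat plates become a concern when you are searching untreated seedlings for a weak auxin defect. There, wei8-1 can look nearly normal, and three dark days followed by four light days on vertical 1% agar bring out severe gravity and meristem defects. Your assay uses dark-grown seedlings on 0.2 µM ACC, where horizontal plates already show the reduced response.

Stratify both genotypes for three days at 4 °C and sow them on both media. Give two hours of light, then wrap the plates and leave them flat at 22 °C for three days. Measure the roots, and divide each genotype's mean length on ACC by its mean without ACC. Expect a higher ratio for wei8-1, and check the seed stock and ACC if the genotypes match. Keep the horizontal setup.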